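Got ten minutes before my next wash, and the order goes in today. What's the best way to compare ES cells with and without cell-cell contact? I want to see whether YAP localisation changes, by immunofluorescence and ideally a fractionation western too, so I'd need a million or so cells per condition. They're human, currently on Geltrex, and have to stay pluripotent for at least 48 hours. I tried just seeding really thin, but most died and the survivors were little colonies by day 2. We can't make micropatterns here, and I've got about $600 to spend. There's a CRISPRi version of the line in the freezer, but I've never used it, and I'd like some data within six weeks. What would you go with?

I'd compare sparse and dense cultures on poly-D-lysine in mTeSR, with 10 µM Y-27632 in both for the full 48 hours. It rescues single cells and weakens their junctions, but on matrices like Geltrex, colonies tend to persist at that dose. Order Y-27632, poly-D-lysine, Accutase, a YAP antibody (Santa Cruz 63.7 does both applications) and, if you lack them, lamin B1 and GAPDH antibodies. That should be near your budget, assuming you have mTeSR.

Seed about 10,000 cells/cm² in two 15 cm dishes for sparse, and 100,000/cm² in a couple of six-well wells for dense. Feed daily, and include coverslips to check OCT4, NANOG and the proportion of isolated cells. Fractionate quickly with homemade hypotonic buffer, scraping on ice, because detaching live cells shifts YAP.

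The catch is that ROCK inhibition, surface and cell spreading all affect YAP. Include dense cells on Geltrex with and without drug, and compare isolated with touching cells of similar area on the same coverslip. Check that your dense cells retain junctional E-cadherin, too.

Pilot this week, since your line may behave differently. If too many sparse cells touch, halve the density and double the dishes, or try untreated polystyrene with inhibitor, where cells cluster less but need fibroblast-conditioned medium to attach. If attachment is poor, try Geltrex with 20 µM in both conditions. Keep CRISPRi against CDH1 as a follow-up, since cloning and validation could eat your six weeks, and cells lacking E-cadherin can still touch.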